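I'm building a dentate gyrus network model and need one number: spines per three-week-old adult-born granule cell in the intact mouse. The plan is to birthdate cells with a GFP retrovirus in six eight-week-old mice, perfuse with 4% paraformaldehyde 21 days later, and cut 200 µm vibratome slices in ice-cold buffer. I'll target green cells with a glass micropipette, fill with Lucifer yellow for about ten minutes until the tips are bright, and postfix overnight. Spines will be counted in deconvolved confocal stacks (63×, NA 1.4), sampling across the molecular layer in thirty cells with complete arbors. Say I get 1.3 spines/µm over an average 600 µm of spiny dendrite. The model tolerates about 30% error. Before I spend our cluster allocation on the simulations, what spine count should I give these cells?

Your numbers multiply to 780 spines, so what matters is whether the cell gains or loses any between the living mouse and the image. Ice-cold slicing would worry me in live tissue, where chilled dendrites can lose spines and overproduce them on rewarming. But your cells meet paraformaldehyde first. By the time the cold buffer, blade and pipette arrive, their cytoskeleton is crosslinked, and neither cutting nor ten minutes of filling can provoke growth. A prompt perfusion leaves little time for remodeling beforehand.

Could they be the wrong age? Spines are being added quickly at three weeks, so a few days would matter. However, the retrovirus integrates in cells dividing around the time of injection. Some will divide again, making their daughters slightly younger, but this is essentially the cohort normally meant by three weeks old.

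The dye then has to reach the whole tree, and bright tips are good evidence that it does. Sampling across the molecular layer covers differences in density along the way. Requiring complete arbors in 200 µm slices could favor compact cells, although these young trees are modest in size and staying intact depends heavily on orientation, so I wouldn't expect a large bias.

At the microscope, some spines pointing along the optical axis will be hidden by the shaft. That risks an undercount, but with thin dendrites, NA 1.4 and deconvolution, I would expect it to fit within your tolerance, and you have no measured basis for a correction. Thirty cells spread over six mice should also keep sampling error comfortably below 30%. Finally, your 600 µm is spiny length, so you aren't applying the density to bare proximal dendrite.

I'm fairly confident the straightforward estimate represents the intact mouse as closely as your model needs. Give these cells 780 spines each and run the simulations.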